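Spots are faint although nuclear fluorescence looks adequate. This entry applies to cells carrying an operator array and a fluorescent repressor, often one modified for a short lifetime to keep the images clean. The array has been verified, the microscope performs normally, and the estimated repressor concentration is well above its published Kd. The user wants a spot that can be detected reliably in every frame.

Check first for a degron. Degrading bound repressor empties operators, raising the apparent Kd by 1 + kdeg/koff, where kdeg and koff are the degradation and dissociation rate constants. Ample free protein can therefore coexist with a mostly empty array.

Replace the fusion with stable protein driven by a weak promoter. Avoid compensating with exposure, since a fivefold dimmer spot needs about 25 times longer when background shot noise dominates. For LacI, also move the tag to the C-terminus and use symmetric operators, each of which can help severalfold. Leave nucleosome exclusion until last.

To confirm the repair, image both variants across expression levels at fixed settings, correcting for autofluorescence with unlabelled cells. Plot background-subtracted spot intensity against surrounding nuclear intensity for each variant. Compare them at equal background, then choose the lowest expression near the plateau.

A tenfold or greater gain is plausible, but that expectation rests on one LacI degron in yeast and may include direct interference. Turnover is an unlikely culprit if binding is saturated or dissociation is much faster than degradation.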